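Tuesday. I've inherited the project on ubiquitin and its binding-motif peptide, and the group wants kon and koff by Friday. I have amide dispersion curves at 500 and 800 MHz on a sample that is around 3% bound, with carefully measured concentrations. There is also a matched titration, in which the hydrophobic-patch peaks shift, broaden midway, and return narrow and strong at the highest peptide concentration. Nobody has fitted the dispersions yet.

I should run the conventional two-state fit, with the population floating and one R2 shared by the free and bound forms.

What would make that unsafe is a peptide that moves among conformations while bound. The resulting high bound R2 gets absorbed as a smaller population, and Kd comes out too large even though the shifts look correct. In that case I would fix the population from the titration and release the bound R2. But such a complex would leave its contact peaks weak near saturation, and mine come back narrow and strong. The broadening midway is just what exchange between free and bound protein produces. I have no reason to add another relaxation parameter for every residue.

So I'll fit both fields together, with global kex and pB, one |Δω| in ppm per residue, and one R2 per residue and field. From total peptide L and total protein P, I'll get Kd = (1 − pB)(L/pB − P), and I'll set it beside the titration value as my normal check. Friday's numbers will be koff = (1 − pB)kex and kon = koff/Kd, with the concentration uncertainties carried through.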